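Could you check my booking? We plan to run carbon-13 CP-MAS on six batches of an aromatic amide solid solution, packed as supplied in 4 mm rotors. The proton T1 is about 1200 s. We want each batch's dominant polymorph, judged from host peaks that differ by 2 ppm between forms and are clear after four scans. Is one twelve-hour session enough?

You are repeating a measurement on something that resets very slowly. That becomes prohibitive when a signal needs heavy averaging, because every doubling of signal-to-noise takes four times as many waits. Faint guest peaks in this solid could take over a year, which is why such powders are worth dry-milling with about 1.6 mol% anhydrous CuCl2. That can bring T1 to about 1 s while keeping the polymorph.

Your peaks, however, need only four scans, and slow recovery doesn't move them. Run the powders untreated, with the usual delay of 1.3 times T1, or 1560 s. Each takes 104 minutes, so six take about ten and a half hours, leaving time for rotor changes and tuning. Book the session.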